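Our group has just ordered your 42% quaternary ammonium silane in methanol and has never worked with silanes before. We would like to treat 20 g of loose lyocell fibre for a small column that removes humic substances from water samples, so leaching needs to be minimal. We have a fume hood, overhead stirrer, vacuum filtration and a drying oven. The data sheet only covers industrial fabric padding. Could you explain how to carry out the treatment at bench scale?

Apply it from dilute water solution, heat cure, then wash thoroughly, since curing and washing control leaching. These are starting conditions:

- Wash the 20 g of fibre in warm water with nonionic detergent to remove spin finish, then rinse well.
- In the hood, wearing gloves and goggles, stir 1.0 g of product into 400 mL of deionised water adjusted to pH 4 to 5 with acetic acid. This gives about 2% active on fibre. The concentrate is flammable, toxic and damaging to eyes.
- Add the fibre promptly and stir gently for an hour, warming to 40 to 50 °C. Use polypropylene, because glass takes up silane.
- Filter without rinsing, since silane applied at this pH condenses slowly and can wash off until cured. Tease apart and air dry in the hood, then cure at 110 to 120 °C for 45 minutes.
- Wash three times with warm water, twice with 50% ethanol, then with water again.

Pack the column wet and flush until the effluent's organic carbon matches your blank. Bromophenol blue gives a quick check, as treated fibre stays blue after rinsing.

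If leaching persists, halve the dose and cure longer. If capacity is low, apply a second coat. Test humic breakthrough at 254 nm against untreated fibre, and check analyte recovery, because anionic and hydrophobic compounds may also stick. Make each bath fresh and keep the concentrate tightly capped.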